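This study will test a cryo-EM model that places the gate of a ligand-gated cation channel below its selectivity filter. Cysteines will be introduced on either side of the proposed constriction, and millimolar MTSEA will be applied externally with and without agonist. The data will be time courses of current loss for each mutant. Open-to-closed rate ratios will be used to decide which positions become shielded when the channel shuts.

Each time course arises from reagent reaching a thiol and then reacting with it, and the overall rate need not be proportional to the reagent supplied. At cysteine 679 of closed rat TRPV1, a pH increase that depletes charged MTSEA at least tenfold slows modification by millimolar reagent only twofold. The favored reading is a nearly saturated reaction, with added thiolate and pH-dependent gating as possible secondary influences. A ceiling could be set either by slow uncovering of the thiol or by sluggish reaction of reagent already in the pore. Any similar limit in our channel could make differently accessible states look alike.

The primary check will therefore be dilution. For each mutant and state, we will determine the time constant τ with fresh 2 and 0.1 mM MTSEA, both metered to pH 7.4. Alternating reagent and blank sweeps will supply the rundown correction, and inhibition will be scored after washout. Internal solution, made daily, will contain 40 mM L-cysteine to capture reagent crossing the bilayer.

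Where τ increases about twentyfold, we will report the second-order constant 1/(τC) for that range and pH, with C the active concentration. Where it increases much less, we will first try regressing τ on 1/C with the intercept estimated. This corresponds to τ ≈ τmin × (1 + K/C), with τmin equal to the intercept and K equal to slope over intercept. The model will be retained only if it predicts τ at a concentration withheld from fitting, such as 0.25 mM. Failing that, measurements will move to a range in which rate is proportional to concentration.

Finally, we will dilute until the rates in both states respond, and recalculate their ratio at a further dilution. Only ratios that hold will be counted as evidence for or against the proposed gate.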